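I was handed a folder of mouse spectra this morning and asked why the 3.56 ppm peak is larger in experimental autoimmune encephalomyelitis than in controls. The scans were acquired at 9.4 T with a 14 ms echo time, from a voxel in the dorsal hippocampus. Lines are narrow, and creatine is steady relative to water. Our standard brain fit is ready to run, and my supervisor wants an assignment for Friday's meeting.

Could this be glycine? That would be my first thought in lumbar spinal grey matter, where glycine is plentiful and appears to dominate this peak, so that its rise can pass for myo-inositol. But these voxels are hippocampal. Glycine is a minor contributor in forebrain, and myo-inositol remains the default assignment. I will run the standard fit, apply our normal quality checks and compare myo-inositol/creatine between groups. If it is higher, I will report raised myo-inositol, consistent with gliosis, as we usually do.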